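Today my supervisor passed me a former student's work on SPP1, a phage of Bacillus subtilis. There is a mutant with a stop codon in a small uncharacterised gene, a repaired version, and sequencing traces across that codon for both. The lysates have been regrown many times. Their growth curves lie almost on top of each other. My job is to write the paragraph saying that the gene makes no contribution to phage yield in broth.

A quick write-up could declare the gene irrelevant when its effect is merely hidden. The mutant might have gained a compensating change during regrowth, or the repaired phage might carry a defect of its own. Neither would appear in those traces, and more curves would just repeat the overlap.

I need complete genome sequences from the lysates behind the curves, and from the parent if it survives. After aligning them to one reference, I will tabulate substitutions, indels, large deletions and foreign DNA, noting coding effects and unreadable regions. Supporting reads over total reads at each site will help me spot mixtures. What matters most is whether either phage has variants that the other lacks.

If only the stop codon differs, I can say it had no detectable effect in broth. If more differs, the conclusion is weakened without being disproved, and I will remake, resequence and retest a pair from one clone. For now, my paragraph will say that the stocks grew alike and that changes outside the checked locus have not been ruled out.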